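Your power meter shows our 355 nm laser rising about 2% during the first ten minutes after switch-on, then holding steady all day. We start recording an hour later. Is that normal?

Yes, that's normal. A 355 nm laser commonly drifts by a few percent while the pump source and frequency conversion crystals reach operating temperature, and the meter itself may settle a little too. Yours is steady after ten minutes, so an hour leaves plenty of margin and you can keep your routine as it is.

Just take any calibration readings after warm-up, so that they match what you use during recording. It's also handy to log the power at the sample about once a week at the same settings, since UV optics can slowly lose transmission even when the laser's output stays constant.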